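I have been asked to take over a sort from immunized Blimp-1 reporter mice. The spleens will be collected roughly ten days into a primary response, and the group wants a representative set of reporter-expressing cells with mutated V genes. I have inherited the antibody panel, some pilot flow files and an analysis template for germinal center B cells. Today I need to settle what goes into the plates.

A quick sort with the template would overrepresent the earliest stages of differentiation. It demands GL7, which germinal center cells apparently give up as Blimp-1 rises. Everything I sequenced could look nicely mutated while a whole mutated population went to waste.

Could I just delete the GL7 gate? No, because then I would pick up GL7-negative reporter-dim cells, which are mostly germline and probably extrafollicular. I need both signals at once.

So I will start with B220-positive, IgD-low, CD95-positive cells and plot GL7 against reporter, with wild-type germinal center cells defining negative. Where GL7 is positive, I will take dim and bright cells. Where it is low or absent, I will take only bright ones. Conventional B220-intermediate, CD138-positive plasma cells stay out, being largely unmutated this early, and index data will help me refine that border.

I cannot say how much the template loses until I count it here. Support for discarding the dim cells is also slight, so I will sequence some rejected cells alongside the keepers, with follicular B cells as my error baseline.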